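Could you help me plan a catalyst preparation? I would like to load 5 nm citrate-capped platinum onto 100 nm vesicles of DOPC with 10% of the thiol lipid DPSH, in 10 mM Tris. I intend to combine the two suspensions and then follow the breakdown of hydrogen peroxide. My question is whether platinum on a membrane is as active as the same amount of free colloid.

Verify loading first, because free platinum also decomposes peroxide and you could end up comparing free colloid with itself. Citrate gold fails to attach to negative DOPC/DPSH vesicles carrying a little anionic fluorescent lipid, since like charges repel. Your platinum may behave similarly.

1. Measure both zeta potentials, and mix a small unmodified batch for 2 h.
2. Compare its dynamic light scattering with each ingredient alone. Look for an increased Z-average and polydispersity no higher than about 0.2. Such small particles are easily missed beside vesicles, so also separate the mixture by size and see where the platinum goes.
3. If it travels with the vesicles, keep simple mixing. Otherwise, try making them positive with 65% DOPC, 25% cationic DOTAP and 10% DPSH by mass, at the same lipid-to-metal ratio. This remedy is borrowed from gold, so repeat step 2.
4. Include thiol-free vesicles before attributing loading to platinum–sulfur bonds.

Run your kinetics on the simplest formulation that retains platinum, with matching metal-free vesicles as the blank.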